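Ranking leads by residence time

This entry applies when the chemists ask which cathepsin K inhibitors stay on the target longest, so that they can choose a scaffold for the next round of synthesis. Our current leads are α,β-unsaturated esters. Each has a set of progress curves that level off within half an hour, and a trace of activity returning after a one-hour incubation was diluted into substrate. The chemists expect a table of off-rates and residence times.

1. Establish reversibility before ranking. Mild electrophiles can silence an enzyme in minutes yet take hours to bond permanently, so level progress curves cannot set the incubation time.
2. Incubate for 1 and 12 hours, then dilute 100-fold into substrate to reveal what stays inhibited.
3. Divide each final rate by that of an equally aged vehicle control, because enzyme also decays unaided.
4. Assign residence times only where this recovery stays substantial and stable. If it falls towards zero, provisionally list the compound as a slow inactivator, which an off-rate would misrepresent.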